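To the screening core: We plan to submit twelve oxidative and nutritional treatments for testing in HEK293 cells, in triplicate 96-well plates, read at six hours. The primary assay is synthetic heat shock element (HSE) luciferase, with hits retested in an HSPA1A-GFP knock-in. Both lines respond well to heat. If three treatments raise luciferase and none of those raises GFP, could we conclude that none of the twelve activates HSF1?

That conclusion would rest on silence from assays whose only positive control is a different kind of treatment. Passing a control shows that an assay sees that input. Other inputs probably travel through other pathways and favor other promoters, so a working assay can overlook them.

Your three luciferase hits could thus be real responses that the knock-in misses, and the other nine would never have met the knock-in at all. You might dismiss activators in both groups.

Budding yeast gives us reason to ask. Among its heat-responsive reporters, HSE-lacZ can pick up peroxide but hardly any glucose starvation, and tagged Hsp26 and Btn2 can show the opposite preference. The evidence across labs is mixed, and your human lines need their own test.

Please book all twelve treatments on both lines, at several doses and times, with matched vehicle wells. We will calculate fold induction for each pairing and identify which line suits which treatment. A reproducible rise in either should advance to a test with that promoter's HSEs mutated. Where both stay flat, write "activation was not detected with these reporters."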